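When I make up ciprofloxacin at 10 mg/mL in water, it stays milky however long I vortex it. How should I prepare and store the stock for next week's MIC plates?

You most likely have ciprofloxacin free base, which barely dissolves near neutral pH, so it needs acid rather than more vortexing. Check the label, since the hydrochloride should dissolve in water at about this concentration.

For 10 mL at 10 mg/mL, weigh out 100 mg of active drug, correcting for the potency on the certificate, and suspend it in about 8 mL of sterile water. Add 1 M HCl dropwise with mixing until it clears, which should take roughly 0.3 to 0.4 mL, then make up to volume. You can rescue today's suspension the same way if you know how much drug it contains and account for the final volume. Alternatively, use ciprofloxacin hydrochloride monohydrate in water, allowing about 116 mg per 100 mg of active drug. If your bottle already is the hydrochloride, remake it at 1 mg/mL in fresh purified water. Avoid PBS, which can precipitate it, and DMSO, in which it dissolves poorly.

Pass the clear solution through a 0.22 µm PES filter. Never filter it while cloudy, as you would remove the drug. Freeze single-use aliquots protected from light. They will be fine at −20 °C for next week, or for about six months at −70 °C or below. After thawing, mix and check that any crystals have fully redissolved, and discard leftovers.

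For MIC plates, a weaker stock is often handier: 1.28 mg/mL dissolves more easily and dilutes neatly into the standard twofold series. Make intermediate dilutions in water before going into cation-adjusted Mueller-Hinton broth, because concentrated stock can precipitate on neutralisation. The acid carried over is negligible at test concentrations. Prepare the wells at twice the final concentration if you are adding an equal volume of inoculum.

Include E. coli ATCC 25922, which should give an MIC of 0.004 to 0.016 mg/L, and extend its series down to 0.002 mg/L so you can read the endpoint.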